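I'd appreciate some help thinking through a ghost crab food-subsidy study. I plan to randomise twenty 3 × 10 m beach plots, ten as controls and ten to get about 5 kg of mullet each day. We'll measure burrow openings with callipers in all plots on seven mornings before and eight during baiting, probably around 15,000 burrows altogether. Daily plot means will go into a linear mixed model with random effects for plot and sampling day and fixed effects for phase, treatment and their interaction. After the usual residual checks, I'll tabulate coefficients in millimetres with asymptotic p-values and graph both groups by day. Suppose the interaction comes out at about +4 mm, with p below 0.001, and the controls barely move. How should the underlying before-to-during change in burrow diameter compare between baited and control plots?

Let's write the interaction out: it is the before-to-during change in baited plots minus the same change in controls, assuming the usual coding with before and control as references. Randomisation protects that comparison, and the day effect absorbs tides and weather shared across plots.

We might worry that asymptotic p-values run small. We have 300 plot-day means, but suppose we conservatively allow only 18 degrees of freedom from our twenty plots. An asymptotic p below 0.001 means a test statistic above about 3.3, which still gives roughly 0.004 or less. That leaves the conclusion intact.

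Next, successive mornings in a plot may be correlated beyond what its random intercept captures. The true standard error would have to be at least about 60% larger to lose significance. That takes substantial persistent drift within plots, which we should see in the residuals and baseline days, and it would not bias the estimate itself.

Finally, we are measuring openings. Could feeding traffic widen them? Perhaps slightly, but opening width tracks crab size, and burrows are frequently rebuilt, so wear is an unlikely source of a 4 mm shift across whole plots.

So we should read this as a real increase in mean burrow diameter of about 4 mm more in baited plots than in controls. With controls nearly flat, the baited plots themselves rose by about 4 mm. Eight days is too short for that much growth, so the likeliest cause is larger crabs moving in and burrowing near the fish.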